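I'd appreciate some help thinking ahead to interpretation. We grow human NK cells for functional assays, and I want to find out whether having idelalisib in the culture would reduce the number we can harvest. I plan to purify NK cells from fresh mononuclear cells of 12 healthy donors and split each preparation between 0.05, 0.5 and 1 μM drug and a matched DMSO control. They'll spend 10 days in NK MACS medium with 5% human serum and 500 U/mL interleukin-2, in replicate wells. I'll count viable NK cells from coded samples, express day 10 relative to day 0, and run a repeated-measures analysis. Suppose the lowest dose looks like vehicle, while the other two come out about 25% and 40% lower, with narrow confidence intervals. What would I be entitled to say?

The quantity of interest is the number of viable NK cells available on day 10, and the experiment measures it directly. Splitting each preparation and matching DMSO accounts for donor differences and solvent effects.

One concern is that a count combines division and death. PI3Kδ contributes to both growth and survival signalling, and an extra loss of roughly 5% per day would explain the whole 40% deficit without any slowing of division. That would matter for a claim about proliferation. For harvest it makes no difference, because a cell that died and a cell that was never produced are equally unavailable.

A second concern is the counting itself. Routine viability counts work best on uniform, freely suspended cells, and they assume that an aliquot represents the well. NK cells in interleukin-2 form clusters and vary in size, and idelalisib could alter both properties. To create this result, however, a quarter to two fifths of the treated cells would have to be selectively missed. The clusters normally disperse with pipetting, and even small resting lymphocytes fall within a suitable counting gate, so a bias that large is unlikely. Less clustering under drug would, if anything, make treated cells easier to count.

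The supported conclusion is that continuous idelalisib at 0.5 and 1 μM reduces the day 10 yield of viable NK cells from healthy donors by about 25% and 40% relative to vehicle, in this medium with 5% serum and 500 U/mL interleukin-2. At 0.05 μM there is no detectable reduction, with the confidence interval setting how large a loss can be excluded. These are nominal concentrations, since serum binds some of the drug. The result should be described as reduced yield or net expansion, leaving open whether division or survival changed and how well the harvested cells function.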